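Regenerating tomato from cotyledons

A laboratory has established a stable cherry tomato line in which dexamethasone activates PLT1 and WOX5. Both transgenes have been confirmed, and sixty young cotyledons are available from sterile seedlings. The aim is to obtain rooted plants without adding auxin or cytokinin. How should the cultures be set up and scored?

Most people would first mix 10 µM dexamethasone into the agar. This covers the tissue with embryo-like structures that arrest at the globular stage. Inducing one small patch gives fewer embryos, but these can become plants.

Drop 10 µl portions of sterile 1.6% alginate into excess 1% calcium chloride. Equilibrate the resulting beads for over an hour in liquid Murashige and Skoog medium with vitamins, 20 g/l sucrose and 0.5 g/l MES, pH 5.8, then in the same medium containing 10 µM dexamethasone. Lay the cotyledons on medium lacking both hormones and inducer, and place a bead on each upper surface. A two-hour loading soak and one bead, left until embryos appear, are starting guesses.

Expect embryos at about four weeks. Harvest them once cotyledonary and grow them without inducer, allowing roughly eleven weeks from induction to shoots.

The evidence is qualitative, and beads may help simply by lowering the dose. Include solvent-only beads and a few explants on dexamethasone agar. Score cotyledonary embryos and rooted plants per explant, since globular counts reward the failing treatment.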